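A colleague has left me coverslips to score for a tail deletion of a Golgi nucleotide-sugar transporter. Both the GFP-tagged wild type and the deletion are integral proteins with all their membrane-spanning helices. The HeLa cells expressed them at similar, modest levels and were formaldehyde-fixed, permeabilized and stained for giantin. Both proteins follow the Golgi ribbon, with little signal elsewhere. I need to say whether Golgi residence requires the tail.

Permeabilized cells can lose soluble protein, which can disguise poor targeting when a protein cycles on and off membranes. That effect varies, and I would check such a protein live. These constructs both span the membrane, however, so there is no cytosolic pool to wash away. Mistargeted transporter should remain visible in the ER or another membrane.

I will score the coverslips as usual, comparing giantin overlap and signal outside the Golgi across transfections. If the constructs agree, I will report that the tail is dispensable for Golgi residence in these cells.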